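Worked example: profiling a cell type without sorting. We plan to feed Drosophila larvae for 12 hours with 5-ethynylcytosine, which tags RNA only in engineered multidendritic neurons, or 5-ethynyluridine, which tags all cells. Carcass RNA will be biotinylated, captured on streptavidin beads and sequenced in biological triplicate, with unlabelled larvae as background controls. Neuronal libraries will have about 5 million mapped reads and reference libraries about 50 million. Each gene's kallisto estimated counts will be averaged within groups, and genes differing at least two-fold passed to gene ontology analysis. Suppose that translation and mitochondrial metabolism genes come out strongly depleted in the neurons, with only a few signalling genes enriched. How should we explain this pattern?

A biological explanation is tempting, since carcass muscle is rich in ribosomes and mitochondria. First, however, the two groups must be on the same scale. Kallisto estimated counts grow with sequencing depth, and averaging them within groups does not normalise them.

With 5 million reads against 50 million, a transcript making up the same share of both libraries appears tenfold depleted in neurons. To pass as twofold enriched, it must really be about twentyfold enriched, while anything up to fivefold enriched is called depleted. This offset is five times the selection threshold, and the unlabelled controls do not correct it.

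The depleted list will therefore contain most well-detected genes. Translation and mitochondrial genes are abundant and reliably detected, so they readily dominate ontology results against a whole-genome background. Only extremely neuron-specific transcripts, plausibly including signalling genes, survive as enriched.

The pattern is best explained as an artefact of unnormalised depth, and it does not establish reduced translation or metabolism in neurons. The individual libraries should be reanalysed with tximport and DESeq2 or edgeR, and ontology testing repeated against the expressed genes. A current median neuronal-to-reference ratio near 0.1 would confirm the offset. Only depletion that survives normalisation merits a biological explanation.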